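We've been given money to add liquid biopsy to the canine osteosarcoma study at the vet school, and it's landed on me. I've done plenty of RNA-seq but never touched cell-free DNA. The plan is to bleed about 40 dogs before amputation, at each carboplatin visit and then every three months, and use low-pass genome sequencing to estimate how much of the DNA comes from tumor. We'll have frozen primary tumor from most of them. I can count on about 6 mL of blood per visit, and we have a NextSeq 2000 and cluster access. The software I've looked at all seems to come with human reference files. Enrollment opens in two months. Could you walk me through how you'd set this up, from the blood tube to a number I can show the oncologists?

I'd use ichorCNA with canine reference files. Osteosarcoma suits it because its genome is heavily rearranged.

- Collect in EDTA, before chemotherapy, and spin within two hours at 1,600 g, then 16,000 g, for 10 minutes each. Freeze plasma and buffy coat at −80°C. Use Streck tubes if processing will be delayed.
- Extract all 2.5–3 mL of plasma with a cfDNA kit, expecting nanograms to tens of nanograms. Check for a peak near 165 bp.
- Make libraries from 2–10 ng without shearing, keeping the kit and cycle number fixed. Aim for 10–15 million pairs at 2 × 50, or roughly 80 samples per P3 run.
- Align to canFam4 with BWA-MEM and mark duplicates. Build 1 Mb GC and mappability tracks with HMMcopy utilities, specify the 38 autosomes, and replace the human centromere and genome settings.
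- Build a panel of normals from 15–20 healthy dogs, holding out several more to set your detection threshold.
- Sequence each primary shallowly to check that plasma changes match.

Spend the two months on healthy dogs and a pilot diluting sheared tumor DNA into normal cfDNA.

Show the oncologists tumor fraction over time for each dog, marking values under your threshold as not detected, which doesn't mean tumor-free. The nominal limit is 3%, but in human patients estimates sometimes level off near 5% even when healthy controls read lower. That may not carry over to dogs, so check your threshold on a few draws with low burden by a mutation assay. Many post-amputation samples will fall below it, so bank spare DNA for tumor-informed mutation assays if early relapse detection matters.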